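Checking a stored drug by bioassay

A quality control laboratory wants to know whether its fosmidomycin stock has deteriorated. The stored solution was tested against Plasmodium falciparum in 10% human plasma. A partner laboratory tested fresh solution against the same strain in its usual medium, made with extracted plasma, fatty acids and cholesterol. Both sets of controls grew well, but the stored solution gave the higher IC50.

Retest both stocks together in one batch of medium, then calculate IC50(stored)/IC50(fresh). The original comparison confounds storage with medium. Even 10% plasma supplies lipid, probably geranylgeraniol, that parasites salvage when fosmidomycin blocks isoprenoid synthesis. Delipidation alone can lower the IC50 roughly threefold, despite normal control growth and restored fatty acids and cholesterol. Evidence for that size is limited, so check it using one stock in whole and extracted portions of the same plasma. Neither extracted plasma nor lipid-rich albumin eliminates salvage, so state the medium beside every potency value.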